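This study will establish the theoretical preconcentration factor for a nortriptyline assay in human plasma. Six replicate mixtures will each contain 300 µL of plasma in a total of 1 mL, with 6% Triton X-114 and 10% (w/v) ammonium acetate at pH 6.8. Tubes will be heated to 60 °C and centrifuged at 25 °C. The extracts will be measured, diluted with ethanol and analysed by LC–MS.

Phase collection. Extracts will be isolated by ordinary decanting. That step becomes inadequate at 20–30% ammonium acetate, where the surfactant can lie above a second aqueous layer that has to be removed by microsyringe. Our mixtures contain 10%, which under these conditions gives two layers with the surfactant underneath. After the customary look at a pilot tube, we will pour off the aqueous layer and measure the viscous remainder as Vs. No syringe withdrawal or volume correction is needed.

Calculation. The theoretical preconcentration factor will be 300 µL divided by Vs in microlitres, and will be labelled as relative to plasma volume. We will report the mean and standard deviation across the six tubes. Because ethanol dilutes the extract, we will also report 300 µL divided by the final diluted volume.

Supporting measurements. Recovery will be calculated by comparing samples spiked before extraction with blank extracts spiked afterwards. Matrix effects will be assessed separately, by comparing those spiked extracts with standards in solvent.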